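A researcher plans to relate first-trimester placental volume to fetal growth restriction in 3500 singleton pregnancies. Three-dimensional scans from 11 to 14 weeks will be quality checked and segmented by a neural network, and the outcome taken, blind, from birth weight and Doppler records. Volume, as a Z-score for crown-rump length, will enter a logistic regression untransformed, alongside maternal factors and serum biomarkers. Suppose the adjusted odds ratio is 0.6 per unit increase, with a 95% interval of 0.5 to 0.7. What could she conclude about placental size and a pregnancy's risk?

One thing to consider is whether a straight line suits these data. Risk might climb mainly among the smallest placentas and flatten above average size, in which case a single slope would understate risk at the bottom and overstate the benefit at the top. That would not create an association where none existed, though, and seriously misleading estimates would need a pronounced threshold or U shape. Placental capacity and fetal growth both vary continuously, and a logistic model already lets absolute risk rise faster as volume falls. A linear term is therefore a reasonable summary, which a spline and calibration plot can readily check.

Standardising for crown-rump length handles the rapid growth between 11 and 14 weeks, and residual segmentation error would more probably weaken the association than produce it.

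She could conclude that smaller first-trimester placentas are associated with a higher risk of growth restriction, beyond the maternal factors and biomarkers included. Each standard deviation more volume goes with about 40% lower odds, and each one less with about 1.7 times the odds (interval 1.4 to 2.0). For illustration, a 7% risk would become roughly 11% at one standard deviation smaller. This supports volume as a risk marker, although causation and screening usefulness need separate evidence.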